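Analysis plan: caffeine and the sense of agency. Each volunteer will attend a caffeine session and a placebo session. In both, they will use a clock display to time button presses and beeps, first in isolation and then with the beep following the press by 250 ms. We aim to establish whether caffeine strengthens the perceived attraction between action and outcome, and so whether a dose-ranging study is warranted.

The session contrast will be interpreted only after trial-level modeling. Reporting the wrong event moves each mean inward by approximately the error rate times the delay. If caffeine merely raised that rate from 2% to 6%, each event would gain about 10 ms of apparent binding.

For every volunteer and session, we will express reports relative to the press and retain those near the other event. Baseline means and variances will fix normal densities fA and fO, with fO centered at 250 ms plus its baseline error. We will compare three accounts:

- The null model uses these densities unchanged.
- The false-report model uses (1 − p)fA + p·fO for presses and the reverse for beeps, sharing p.
- Causal-inference models integrate the signals according to their probability of being related, with a free causal prior.

We will maximize likelihoods and treat AIC differences below about 2.5 as ties. We will report p by session, counts of best-fitting models, and the caffeine contrast with and without volunteers favoring false reports in either session. A contrast that depends on those volunteers will not by itself justify dose ranging.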